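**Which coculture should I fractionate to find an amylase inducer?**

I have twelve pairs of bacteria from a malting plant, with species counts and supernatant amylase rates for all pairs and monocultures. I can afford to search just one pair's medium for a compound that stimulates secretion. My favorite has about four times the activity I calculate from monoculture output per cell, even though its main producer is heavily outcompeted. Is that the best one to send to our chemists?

**Best answer:** Hold the shipment, because there may be no inducer. Activity can plateau with density, so an outcompeted producer may deliver its usual enzyme total while appearing stimulated per cell.

Compare each pair with its plain monoculture sum first. Then measure every species' activity alone across densities covering its solo and paired counts, keeping substrate and harvest time fixed. After confirming that supernatant rates add, sum those curves at the paired densities. Choose a pair whose activity exceeds that expectation beyond counting and calibration error. Even then, induction remains a hypothesis.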